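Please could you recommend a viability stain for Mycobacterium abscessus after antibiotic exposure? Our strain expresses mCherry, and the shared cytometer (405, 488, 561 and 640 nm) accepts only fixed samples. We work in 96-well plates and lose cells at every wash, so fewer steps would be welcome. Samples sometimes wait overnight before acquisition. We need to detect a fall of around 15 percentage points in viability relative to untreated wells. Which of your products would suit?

I don't sell products, but I'd choose an amine-reactive dye such as Thermo Fisher's LIVE/DEAD Fixable Violet. It survives fixation and overnight storage, and its 405 nm excitation keeps it well separated from mCherry.

1. Wash once in PBS with 0.05% Tween 80, since medium albumin consumes dye. V-bottom plates spun at 3,000 g reduce losses.
2. Stain at 1:1,000 initially, for 30 minutes in darkness.
3. Quench with BSA, pellet once and resuspend in your validated fixative. After fixation, refrigerate in darkness.
4. Gate on scatter, because damaged cells may lose mCherry.

To save a wash, try calcein violet-AM with Sytox green: stain in culture, pellet once and fix. Both survive formaldehyde in M. tuberculosis, but check that your untreated log-phase M. abscessus reads around 90% calcein-only after overnight storage, gating around the stained live cluster.

With either stain, confirm that triplicate mixtures containing 0, 15 and 30% heat-killed cells separate after overnight storage. Compare each antibiotic against CFU too, and rely on plating where killing leaves the envelope intact, as can happen with amikacin.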